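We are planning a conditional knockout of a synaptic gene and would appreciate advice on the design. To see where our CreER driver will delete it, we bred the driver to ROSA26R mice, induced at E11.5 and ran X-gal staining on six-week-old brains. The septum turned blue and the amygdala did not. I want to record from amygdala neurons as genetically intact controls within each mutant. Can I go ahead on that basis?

Not yet, because an unstained amygdala could still contain neurons descended from Cre-expressing cells.

Begin with induction. ROSA26R stains most adult forebrain neurons with an appropriate driver, so weak or mistimed Cre is the first suspect. Confirm progenitor activity, check for a neomycin cassette that needs removing, and dose a day earlier and later. Labeling follows tamoxifen by roughly 12 to 48 hours, so staging differences could change which regions are spared.

Then make a separate Tau-lox-STOP-lox-mGFP-IRES-nLacZ cross. It will not show progenitors, but it gives a second reading of neurons. Hold dose, age and section level constant across reporters. Amygdala signal with Tau alone argues against your control, and should be followed up with no-tamoxifen animals and Cre in situ hybridization.

ROSA26R seems, for unexplained reasons, to skip some neurons in Fgf8-CreER and Fgf17-CreER lineages, even by E18.5. That evidence is qualitative and labs get different results, which is why your driver needs its own test.

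Finally, assay deletion of your gene in amygdala neurons directly, since floxed alleles recombine with different efficiencies.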